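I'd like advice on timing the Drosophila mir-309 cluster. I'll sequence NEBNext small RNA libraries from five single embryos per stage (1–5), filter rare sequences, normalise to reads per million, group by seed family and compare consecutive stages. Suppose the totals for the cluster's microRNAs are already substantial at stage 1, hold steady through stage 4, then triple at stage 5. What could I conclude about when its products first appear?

A substantial signal at stage 1, before appreciable zygotic transcription, would ordinarily suggest maternal deposition. The question is whether those reads came from this cluster. Seed grouping is designed to collect microRNAs with similar targets, and it reports on one locus only when no other expressed locus shares the seeds.

The mir-309 cluster does not meet that condition. Its miR-6 shares a seed with the miR-2, miR-11 and miR-13 group, miR-286 with miR-279 and miR-996, and miR-3 and miR-309 with miR-318. Several of these outside relatives are maternally supplied and abundant in eggs. They could readily provide the entire early plateau while the cluster itself contributes almost nothing. For illustration, a background of 100 units with a cluster contribution rising from 1 to 200 gives a threefold total increase, concealing a two-hundredfold induction. The same background could hide its beginning at stage 3 or 4.

A few aberrant sequences could also drive a total, but dominance by a few mature sequences is normal for microRNAs, and sequence-specific ligation bias should be broadly consistent across stages. Their genomic origin matters much more. Reads per million can also shift with other RNAs, especially the abundant 30-nucleotide 2S rRNA of flies. Explaining the tripling that way would require the remaining pool to fall by about two thirds, which would lift unrelated microRNAs too and is easily checked.

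These totals would show that the seed families are present at stage 1 and rise by stage 5, but would not establish when the cluster's products first appear. The likeliest explanation is maternal relatives followed by zygotic expression of the cluster. Recount the unfiltered reads by full mature sequence for miR-309, miR-3, miR-286, miR-4, miR-5 and miR-6, excluding rRNA from the denominator. Expect little at stage 1 and a steep rise around stages 4 to 5. Nascent-transcript in situ hybridisation would date transcription itself.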